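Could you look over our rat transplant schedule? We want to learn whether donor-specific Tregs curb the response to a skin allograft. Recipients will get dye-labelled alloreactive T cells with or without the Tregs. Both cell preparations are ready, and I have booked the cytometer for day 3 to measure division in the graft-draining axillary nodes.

Book several consecutive days, initially 3, 4 and 5, and adjust them with a responder-only pilot. Specific Tregs may detain divided cells in the node, so one harvest can make effective suppression look like stimulation.

Each day, measure absolute responder numbers and dye dilution in draining nodes, spleen and graft, and interpret them jointly. Fewer cells throughout, with less dilution and no added death, support suppression. Crowded nodes with sparse spleen and graft suggest retention. The idea comes from one mouse infection model, so let these patterns show whether it applies to rats.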